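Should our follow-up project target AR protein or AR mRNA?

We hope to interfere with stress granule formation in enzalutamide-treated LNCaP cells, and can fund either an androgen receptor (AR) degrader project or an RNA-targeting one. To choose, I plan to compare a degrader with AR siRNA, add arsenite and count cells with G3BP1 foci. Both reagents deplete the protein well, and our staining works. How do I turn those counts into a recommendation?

First find an arsenite dose that induces granules only when enzalutamide is present, probably around 20 µM. Your choice depends on seeing AR's contribution, and that disappears above roughly 100 µM. At the standard 500 µM, both reagents could look useless.

1. Give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours. Run 0, 10, 20, 50 and 100 µM arsenite for 60 minutes, and take the lowest dose with an obvious response in the enzalutamide wells. Neither agent alone should exceed background. Avoid using the vehicle curve's midpoint, because sensitized cells need less.
2. Under that combined stress, compare AR siRNA with control siRNA, and the degrader with its own vehicle.
3. Fix separate wells at 30, 60 and 75 minutes, adjusting for how quickly your controls respond. Knockdown cells should trail at the first two times and draw level near the last, so one late endpoint would mislead you.
4. Measure AR protein and mRNA in each arm. The comparison only makes sense if the degrader spares the transcript while the siRNA removes both.
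5. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to exclude loss of granule components. Add high-dose wells purely to confirm that every group can make granules.
6. Reproduce any lag with an unrelated AR siRNA before spending money, because support for this window is limited to one line and one siRNA.

Now make the decision from the early counts. If siRNA slows assembly and thorough protein degradation does not, which is the expected pattern, the transcript is the likely contributor and the RNA project fits your aim. If both slow it, the protein remains a candidate. If neither does, revisit dose and timing before abandoning either idea. In the proposal, describe the likely benefit as delaying granules under mild stress, since cells depleted of AR still form them.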